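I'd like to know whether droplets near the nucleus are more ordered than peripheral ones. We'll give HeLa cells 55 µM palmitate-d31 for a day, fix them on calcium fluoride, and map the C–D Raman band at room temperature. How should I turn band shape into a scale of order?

You'll be reading a physical state against standards made outside the cell. Such a scale works only if the standards reach that state, and sharing an ingredient with the sample doesn't ensure it.

Your droplets will be ordered, with a narrow band at low wavenumber. The tempting standards, palmitic acid-d31 blended with oleic acid, fail to reproduce it, probably because they mix incompletely. Keeping to liquid blends would make ordered droplets look too fluid and could hide a regional difference.

Use the phospholipids DPPC-d62 and DOPC, which cover nearly the whole cellular range. Mix them in chloroform at DOPC/DPPC-d62 ratios of 0–8 in steps of 0.5, dry on calcium fluoride, and confirm that about ten positions per spot agree. Interpolate between ratios and fit your spectra over 2000–2300 cm⁻¹. Expect droplets near zero, and report any peaking below pure DPPC-d62 as out of range.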